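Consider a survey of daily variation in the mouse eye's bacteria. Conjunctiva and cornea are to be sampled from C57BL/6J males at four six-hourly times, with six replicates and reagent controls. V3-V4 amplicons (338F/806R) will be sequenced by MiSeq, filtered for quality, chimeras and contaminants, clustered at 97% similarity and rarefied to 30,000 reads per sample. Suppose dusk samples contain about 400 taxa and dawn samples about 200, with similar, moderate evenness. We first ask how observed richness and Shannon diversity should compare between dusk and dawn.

The step that most obviously discards information is rarefaction, so I would first ask whether 30,000 reads can distinguish these communities. That depth averages 75 reads per taxon at dusk and 150 at dawn. Moderate evenness puts many taxa well below the average, but one at 0.01% still has an expected three reads and about a 95% chance of detection. To erase the contrast, around half the dusk taxa would have to be missed while nearly all the dawn taxa were found. With similar evenness, a modest narrowing is much more likely, and equal depth removes any advantage from raw read counts.

Extraction reagents, tubes and PCR mix can also contribute DNA, which matters with tissue carrying so few bacteria. A shared background would add taxa to both groups and compress the ratio, while contaminant filtering could remove a few true residents. Background would have to dominate the libraries to hide a 200-taxon gap, and your reagent controls are there to reveal that.

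PCR also favours some templates and creates errors and chimeras, while 97% clustering merges close relatives along with those errors. Your filters deal with most artificial variants. The remaining losses would have to fall heavily on dusk-specific taxa to change the ordering, and nothing here suggests that they would.

You should therefore see both measures higher at dusk. Observed richness should be roughly double, approaching 400 OTUs against 200, with some of the rarest missed. Shannon diversity should rise by much less, because it equals Pielou's evenness multiplied by the natural logarithm of richness. Taking an illustrative evenness of 0.6 gives roughly 3.6 at dusk and 3.2 at dawn, a difference of about 0.4.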